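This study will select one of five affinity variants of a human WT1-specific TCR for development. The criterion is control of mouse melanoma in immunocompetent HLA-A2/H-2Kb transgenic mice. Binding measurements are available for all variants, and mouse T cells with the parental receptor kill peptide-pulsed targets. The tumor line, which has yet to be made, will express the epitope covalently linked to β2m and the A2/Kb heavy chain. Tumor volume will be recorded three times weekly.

**Prerequisite.** Receptors will be ranked only after the target is shown to be recognizable. We will avoid the customary single-chain trimer with mouse β2m and either Y84A or a disulfide trap. With this hybrid heavy chain, those designs can give no stimulation, making all five variants appear equally useless.

**Target.** We will use human β2m, retain Y84 and introduce H74L (mature numbering). From the N-terminus, the construct will comprise the human β2m leader, the WT1 epitope, 15 glycine and serine residues with no cysteine, mature human β2m, 20 further glycine and serine residues, and the membrane-bound heavy chain. The control will differ only in carrying an irrelevant epitope.

**Acceptance checks.**

1. Parental-TCR cells must respond to pulsed targets expressing untethered A2/Kb. Targets with little surface HLA will receive IFN-γ beforehand.
2. Both engineered lines must stain for human β2m, although staining alone will not qualify them.
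3. Killing and cytokine release must be greater against the WT1 line than the control. Cytokine measurements will include undiluted supernatant.
4. Failing that, we will change β2m species and groove substitutions one at a time and select on specific response.
5. A barely binding TCR will be tested on this line. Substantial activity would warn that excess antigen is masking differences between receptors.
6. Engineered and parental tumors must grow comparably in untreated transgenic mice. Human β2m does not necessarily provoke rejection.

**Primary analysis.** Mice will be randomized to receptors. We will model log tumor volume over time, accounting for repeated measurements, and report each variant's growth-rate difference from the parental TCR with a confidence interval.

**Limits.** The design has little support across epitopes, and the separate contributions of its three features are unresolved. The chosen receptor will still need testing against naturally processed WT1.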